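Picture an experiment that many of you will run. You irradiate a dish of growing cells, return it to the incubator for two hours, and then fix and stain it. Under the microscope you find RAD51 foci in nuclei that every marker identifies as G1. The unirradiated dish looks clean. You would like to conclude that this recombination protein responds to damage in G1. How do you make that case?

Block mitosis in a parallel culture, adding nocodazole an hour before irradiation and leaving it there until you fix. Why? Some cells hit in G2 or mitosis can still divide, even after a heavy dose, and their damaged daughters really are G1. A brief EdU label won't flag them, because their mothers had finished replicating.

Now compare irradiated minus sham, with and without the drug, counting only 2N G1 nuclei. If the response survives, G1 recruitment is supported. If it disappears while S/G2 cells keep their foci, you were probably looking at inherited damage.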